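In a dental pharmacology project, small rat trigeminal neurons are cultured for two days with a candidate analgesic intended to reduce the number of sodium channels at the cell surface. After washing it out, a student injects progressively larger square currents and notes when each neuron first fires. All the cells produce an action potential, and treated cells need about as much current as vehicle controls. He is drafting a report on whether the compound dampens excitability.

**What would a quick verdict of "inactive" get wrong?**

It would equate one preserved spike with normal excitability. A sharp current onset can recruit the remaining sodium channels before they inactivate, although too few may stay available for slow or repeated firing.

**How should he retest the compound?**

He should pair ramps with steps in every neuron, starting from −60 mV. He enlarges a 1 s ramp by 10 pA at a time until it reliably evokes firing or peaks at 1 nA. He then finds rheobase with 1 s steps and tallies spikes at one to four times rheobase. These settings come from mouse neurons and may not transfer, so he should check that most vehicle cells fire within that range.

**What if some treated neurons never fire to a ramp?**

Provided they still spike to steps, they may be his strongest evidence. He retains them as censored at the maximum when comparing ramp rheobase, repeats the comparison without them, and applies Fisher's exact test to the numbers responding and not responding.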